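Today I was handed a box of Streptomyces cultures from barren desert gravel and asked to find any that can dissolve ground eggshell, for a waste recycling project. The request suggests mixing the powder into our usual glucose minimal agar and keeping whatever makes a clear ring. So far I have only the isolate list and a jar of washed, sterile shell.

Eggshell is mostly calcium carbonate, and these organisms come from carbon-poor ground. That reminds me that glucose, though helpful on dilute nutrient agar, can stop cave Streptomyces from clearing minimal carbonate agar. Following the request, I might discard most of my useful strains.

My main plate will therefore be minimal agar with 2 g/l shell and no added sugar. Its twin will get 5 g/l glucose. I can't assume desert strains behave like cave strains, so everything goes on both for four weeks at 28°C. I'll keep whatever clears either.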